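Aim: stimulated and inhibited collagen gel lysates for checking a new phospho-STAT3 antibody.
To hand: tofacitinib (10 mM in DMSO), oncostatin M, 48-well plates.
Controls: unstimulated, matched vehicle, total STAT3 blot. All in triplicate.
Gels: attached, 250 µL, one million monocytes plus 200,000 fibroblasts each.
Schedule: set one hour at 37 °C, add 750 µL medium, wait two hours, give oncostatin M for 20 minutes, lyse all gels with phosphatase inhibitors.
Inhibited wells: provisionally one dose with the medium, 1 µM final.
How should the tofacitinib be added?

A 250 µL gel in a 48-well plate is about 2.5 to 3 mm deep, and attachment means that drug enters essentially from the top. For a molecule as small as tofacitinib in dilute collagen, I estimate an equilibration timescale of one to two hours. The bottom may not quite reach 1 µM before stimulation, but several hundred nanomolar should inhibit JAK signalling substantially. Oncostatin M is much larger and gets only 20 minutes, so it will mainly reach the upper cells, which have had the most inhibitor.

Could the gel or its cells soak up the dose? Tofacitinib is not very lipophilic and binds protein only modestly, and 1.2 million cells occupy around a microlitre at most. I see no serious sink for a nanomole of drug. The gel's water does dilute it, so the final concentration has to be calculated on the full millilitre.

The setting hour also brings monocytes into contact with collagen and fibroblasts, which may start IL-6 release and STAT3 phosphorylation before any inhibitor arrives. That would matter if the readout were downstream gene expression. Here it is a phosphate that turns over quickly once JAKs are blocked, and two hours should allow most early signal to decay. Endogenous cytokines might raise the unstimulated band, but that control will show it, and the stimulated versus inhibited comparison still tests the antibody. Mixing drug into the collagen would therefore gain little.

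DMSO ends up at 0.01% and is matched. The phosphatase inhibitors arrive only at lysis, so they cannot prevent the earlier decay. Collagen will contribute protein to the lysates, but does so in every condition, and total STAT3 provides the relevant loading comparison.

I would keep the single dose with the medium. Dilute the stock 1:7,500, through an intermediate dilution, to make 1.33 µM tofacitinib in medium, and add 750 µL to each set gel for 1 µM overall. Two hours later, add oncostatin M in a small volume to that same medium and lyse as scheduled.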